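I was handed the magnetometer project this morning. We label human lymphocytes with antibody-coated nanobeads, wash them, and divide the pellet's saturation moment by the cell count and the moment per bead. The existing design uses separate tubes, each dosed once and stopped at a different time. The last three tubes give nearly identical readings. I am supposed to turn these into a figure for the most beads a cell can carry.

Those matching readings tell me only that this suspension has stopped delivering. If just a minority of its beads bind well, the cells could be half full despite the excess, whichever instrument reads them. I'll pellet the cells, replace the liquid with fresh beads, and repeat 30-minute cold incubations until the washed cells' moment stops growing relative to antigen-negative controls. That level is my capacity. Since the evidence for this is limited, I also want one tube given the same total dose and time in a single incubation.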